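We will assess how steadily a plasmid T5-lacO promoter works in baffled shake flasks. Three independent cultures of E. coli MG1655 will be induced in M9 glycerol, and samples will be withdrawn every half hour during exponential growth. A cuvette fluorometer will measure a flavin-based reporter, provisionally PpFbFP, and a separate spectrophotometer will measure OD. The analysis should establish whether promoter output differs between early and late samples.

Each cuvette reading combines cellular background with light from whatever reporter has been made, has bound flavin and has survived. Dividing by OD adjusts for biomass but leaves the reporter's own behavior in the result. In these cultures, PpFbFP and EcFbFP yield progressively lower ratios while YFP and iLOV remain close to constant. Sampling from flasks does not change this, so the provisional design would suggest a false late shutdown.

We will therefore use iLOV in place of PpFbFP. Each iLOV flask will be accompanied by a YFP flask, matched for promoter, vector and host, and a flask of nonexpressing cells. All will share the same medium, IPTG level, low fill volume and vigorous shaking.

The flavin channel will use 450 nm excitation and 495 nm emission. In each channel, the corrected value will be the sample's fluorescence/OD minus that of the nonexpressing culture. Trends will be compared over OD 0.4 to 0.8.

Conflicting trends will be settled by measuring mRNA. Matching trends will be reported as steady output if flat, and as changing output if both move together.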